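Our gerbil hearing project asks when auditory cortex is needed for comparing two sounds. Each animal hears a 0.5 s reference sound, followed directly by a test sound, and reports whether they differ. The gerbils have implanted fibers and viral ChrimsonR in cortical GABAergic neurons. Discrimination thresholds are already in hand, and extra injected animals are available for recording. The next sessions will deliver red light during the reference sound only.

The priority is to have cortex working again for the test sound. Pulse spacing calculated from opsin or GABA-A kinetics can be several times too tight, because the network may recover far more slowly than either.

1. Set 10 Hz, 2 ms and 2 mW of 635 nm light, measured at the patch cable tip. This is a provisional setting from mouse motor cortex and may not suit gerbils.
2. Prepare awake animals with the same expression time as the trained group, since anesthesia and opsin level affect inhibition. Use an optrode with its fiber 200–300 µm above the electrode tip so that recorded cells are illuminated.
3. Deliver 0.5 s trains at 5, 10, 20 and 40 Hz, about 20 of each. Save 4 s beforehand and several seconds afterward to capture slow recovery.
4. Quantify suppressed units as one minus the ratio of train firing to baseline firing. Also measure firing between pulses, rebound and time to baseline, because equally silent trains can have different aftereffects.
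5. Select the lowest rate that gives almost total suppression and releases cortex early in the test sound. This step matters most, because leftover inhibition makes poor processing of the second sound look like a need for cortex during the first. Reduce the rate for lingering silence and increase it for escaping spikes. If neither works, vary power and pulse width. A taper targets rebound and is no assured remedy.
6. Recalibrate for each added region, because requirements differ. Superior colliculus starts at 20 Hz, and subcortical GABAergic projections may inhibit remote areas. With a shared laser, protect timing by using the lower rate, describe the other region as partly silenced, and match settings in single-region comparisons.
7. Include interleaved trials lit only between trials. Choices should be unaffected, but this control cannot exclude carryover between the two sounds.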